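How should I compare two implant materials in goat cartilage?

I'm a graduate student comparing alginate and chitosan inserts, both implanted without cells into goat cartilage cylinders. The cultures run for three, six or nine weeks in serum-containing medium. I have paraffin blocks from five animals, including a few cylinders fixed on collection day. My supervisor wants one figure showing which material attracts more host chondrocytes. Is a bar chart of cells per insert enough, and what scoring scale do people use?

Best answer: Your figure needs to show the condition of the cartilage beside the cell numbers. During long cultures the articular surface tends to wear away, which seems to set chondrocytes loose. An insert sitting in crumbling tissue can collect plenty of cells without attracting any, while a material that spares the matrix looks disappointing.

Start with vertical sections containing both insert and articular surface, and get someone to hide the labels. Your collection-day cylinders show how much damage came from handling.

The essential part is taking two readings from each section. For erosion, inspect the surface from end to end. Smooth earns 0, loss of the thin top layer (lamina splendens) earns 1, moderate superficial erosion earns 2, and complete surface loss earns 3. Don't rely on collagen II or proteoglycan stains, which can look healthy in delaminated tissue. For the insert, no cells earns 0, one to four earns 1, five to nineteen earns 2, and a confluent layer earns 3. Save the actual numbers to cover intermediate cases, and log cells spreading over the cartilage.

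Give cells inside the insert their own column. Pores of a few micrometers probably won't admit chondrocytes of 10–20 µm, however attractive the material.

Next, graph both readings by material and week, with one point per cylinder. Show the plain comparison, since the material may itself influence erosion, and another among cylinders of similar age and grade. With little overlap in grades, you cannot tell attraction from release.

A material that leads in both cells and erosion may just be collecting escapees. Leading in cells without greater erosion is better evidence of recruitment, though division may add some. Trailing with smoother cartilage suggests protection and doesn't rule out attraction.

Finally, use scanning electron microscopy to inspect peeling and emerging cells, and check collagen I for fibroblast-like change before saying "repair."

Labs have had mixed results here, causation is unproven, and the matched comparison is unvalidated, so see whether the pattern holds in your five goats.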